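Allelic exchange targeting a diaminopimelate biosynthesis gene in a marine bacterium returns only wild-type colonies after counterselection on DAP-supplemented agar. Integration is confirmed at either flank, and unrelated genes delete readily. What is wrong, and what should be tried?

Most likely the organism takes up DAP too poorly, so the deletion is lethal despite supplementation. Integration at both flanks argues against recombination bias.

1. Supply the gene on a plasmid, without the deletion arms, and repeat counterselection beside an empty vector control. Screen by PCR. Deletions only with complementation show that the supplement isn't rescuing.
2. Try to improve rescue with 1 to 5 mM DAP containing the meso isomer, plus lysine, on defined medium without cystine, which can compete for uptake. An asd mutant also needs threonine and methionine. Incubate longer and screen tiny colonies. If your organism is Vibrio natriegens, rely on step 1, since added DAP doesn't appear to rescue it.
3. If complementation fails too, suspect polarity on an essential neighbour and redesign the deletion in frame.

If DAP never rescues, express an importer such as the E. coli cystine/DAP transporter, or make the gene inducible. If any auxotrophy would do, switch to thyA or pyrF.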